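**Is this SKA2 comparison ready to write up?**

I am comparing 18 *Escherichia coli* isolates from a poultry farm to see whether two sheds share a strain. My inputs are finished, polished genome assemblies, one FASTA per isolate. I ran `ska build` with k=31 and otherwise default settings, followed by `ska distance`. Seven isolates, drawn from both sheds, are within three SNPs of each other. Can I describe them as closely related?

Yes. Default settings can create falsely tight groups when SKA2 is given raw reads below about 30×, because its minimum k-mer count then throws away real variants along with errors. You supplied finished assemblies, and count filtering is not applied to those, so there is no threshold to adjust.

Keep your distances and report the seven isolates as closely related, consistent with a strain shared between the sheds. State the software version and k, with the usual qualification that split k-mers miss SNPs in repeats or very near other variants.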